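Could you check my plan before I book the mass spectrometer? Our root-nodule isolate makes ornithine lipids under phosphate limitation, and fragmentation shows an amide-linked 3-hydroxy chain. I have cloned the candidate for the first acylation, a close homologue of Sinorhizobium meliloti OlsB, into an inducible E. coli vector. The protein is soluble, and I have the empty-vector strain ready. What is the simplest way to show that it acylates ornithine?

Most people would induce the gene and analyse the cells' lipids, and that is right here. Living cells can hide the activity of adenylating enzymes, such as GH3-like proteins, which need free fatty acid and are better screened in supplemented lysate. Your candidate is an OlsB, so it should use acyl-ACP, which growing E. coli already supplies. Induce both strains, make Bligh–Dyer extracts of the pellets, and compare them by LC-MS. Look for 3-hydroxyacyl ornithine found only in the expression strain, and check for diacylated lipid too.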